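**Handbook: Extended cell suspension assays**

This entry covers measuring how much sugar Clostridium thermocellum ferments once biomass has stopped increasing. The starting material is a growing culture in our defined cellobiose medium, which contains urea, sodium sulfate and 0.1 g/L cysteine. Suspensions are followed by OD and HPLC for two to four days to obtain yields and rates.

The assay lasts beyond 24 hours, which is about when nitrogen-starved cells stall with half their sugar left, perhaps because glycolytic enzymes need ammonium. Arrest growth through sulfur instead.

1. **Retain urea, omit sodium sulfate and lower cysteine to 0.01 g/L**, because cysteine supplies sulfur too. Exchange other bulk sulfates for chlorides and avoid sulfide.
2. Deoxygenate well, since reductant is scarce.
3. Wash cells anaerobically to reduce carryover, and start at OD600 0.6 to 0.7.
4. Run complete-medium and sugar-free, sulfur-limited controls to show normal growth and glycogen-derived products.
5. Time everything from the OD plateau, because residual sulfur supports about one doubling.
6. Assay cellobiose, glucose, ethanol, acetate and lactate, since lactate becomes substantial.
7. Subtract half the moles of released glucose from the moles of cellobiose consumed, and base yields and rates on this fermented amount.
8. Report rates per biomass by interval, labeled as sulfur-limited, because they decline, particularly at 55 °C.

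Evidence for these concentrations is limited, so verify that products still accumulate after day one.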